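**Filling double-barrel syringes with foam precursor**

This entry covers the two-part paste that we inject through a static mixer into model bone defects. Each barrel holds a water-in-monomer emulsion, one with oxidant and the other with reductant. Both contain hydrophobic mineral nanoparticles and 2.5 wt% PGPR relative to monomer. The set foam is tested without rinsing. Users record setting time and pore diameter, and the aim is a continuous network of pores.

Prepare each barrel's emulsion separately.

1. Disperse the particles without PGPR, because premixing can prevent stable emulsification.
2. Shake in two of three water portions, since centrifugal mixers may not incorporate them.
3. Add PGPR now, diluted in an equal mass of the recipe's monomer. Waiting until the water is finished can leave pores sealed.
4. Shake in the remaining water, which probably gives the surfactant fresh interface.
5. Validate each new resin against equal-dose early and final additions, imaging the injected foam for windows, because outcomes are inconsistent between laboratories.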